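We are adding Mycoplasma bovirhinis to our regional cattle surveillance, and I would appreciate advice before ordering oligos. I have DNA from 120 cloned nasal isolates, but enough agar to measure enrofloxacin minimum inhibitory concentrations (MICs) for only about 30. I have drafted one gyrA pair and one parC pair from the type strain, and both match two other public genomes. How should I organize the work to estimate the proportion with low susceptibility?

Budget for a third primer pair. This species can carry parC′, a divergent homolog that type-strain primers miss. It is common in Japan and is often the only place where Ser80 is substituted. Ordinary parC usually still amplifies, so your estimate could be roughly halved without any obvious failure. Three matching references cannot exclude this.

1. Search field genomes with ParC using tblastn and genetic code 4. Expect ParC′ at about 76% identity.
2. Design separate 450–550 bp amplicons spanning GyrA codons 70–90 and codons 67–87 of each homolog, in Escherichia coli numbering. Anchor primer 3′ ends at flanking differences, and verify products from a dual carrier.
3. Run all three reactions on every isolate. If neither homolog amplifies, the test is invalid.
4. Count GyrA Ser83 plus Ser80 substitutions in either homolog as low susceptibility. Call higher susceptibility only when every homolog present is wild type.
5. Spend your agar on other combinations, parC′-only mutants and some predicted susceptible isolates. The rule rests on association in one country, so it needs this local check.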